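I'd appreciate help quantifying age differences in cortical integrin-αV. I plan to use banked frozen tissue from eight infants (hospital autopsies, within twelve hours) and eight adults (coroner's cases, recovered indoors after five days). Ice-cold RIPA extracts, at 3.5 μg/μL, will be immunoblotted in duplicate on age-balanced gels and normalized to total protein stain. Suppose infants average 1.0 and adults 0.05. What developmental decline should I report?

The arithmetic gives a 95% reduction, or twentyfold, but attributing it to development requires that the protein survived equally well in both groups. Every infant was sampled within twelve hours, whereas every adult lay indoors for five days. Age and postmortem interval are therefore completely confounded.

For decay alone to explain the result, integrin-αV would need to pass through a little over four half-lives relative to total protein, or roughly one per day. That is entirely plausible in an unrefrigerated brain, which by five days is usually softened by autolysis and beginning to putrefy. Lysosomal and bacterial proteases need only cut the receptor once to remove it from its expected band. Ice-cold RIPA cannot reverse that damage, and age-balanced gels address only variation during blotting.

Total protein normalization will not rescue the comparison either. Fragments and durable proteins still take up stain, so a lane can appear adequately loaded while containing little intact receptor. The adult lanes will probably show smearing and depleted high-molecular-weight bands. Loss of other large membrane proteins, such as N-cadherin or Na/K-ATPase, would support degradation, although their survival would not prove that αV survived. Statistical adjustment cannot separate the effects because the intervals do not overlap.

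No developmental decline should be reported from these samples. The supportable statement is that αV immunoreactivity was 95% lower in adult tissue with a much longer postmortem interval, with degradation likely to explain much or all of the gap. A real age difference remains possible, but measuring it requires adult hospital or brain-bank cortex collected within about twelve hours, matched for region, refrigeration and freezer storage. Holding pieces of that tissue at room temperature for zero to five days would also show how much signal the delay alone removes.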